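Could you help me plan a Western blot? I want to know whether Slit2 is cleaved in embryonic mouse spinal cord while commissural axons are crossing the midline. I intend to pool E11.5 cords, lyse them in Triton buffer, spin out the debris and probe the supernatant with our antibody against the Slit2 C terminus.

One antibody is the usual choice, but it could miss cleavage. Some fly embryo extracts rarely show Slit's C-terminal fragment even though the protein has been cut. Labs differ on this, so test whether it affects your mouse lysates.

Probe duplicate blots for both ends of Slit2, with a known cleaved sample as a positive control. Keep the membranes whole, because the fly fragment can run near either 40 or 80 kDa. If you see a specific N-terminal fragment, score Slit2 as cleaved, even without its partner.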